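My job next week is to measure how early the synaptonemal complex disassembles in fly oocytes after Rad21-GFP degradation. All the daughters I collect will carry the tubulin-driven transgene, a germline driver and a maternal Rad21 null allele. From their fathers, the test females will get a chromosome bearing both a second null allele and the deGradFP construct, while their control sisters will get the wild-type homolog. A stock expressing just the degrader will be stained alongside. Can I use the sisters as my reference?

I need to work out whether anything gets destroyed in those sisters. Heterozygotes become a poor reference when their engineered Rad21 is being cut or degraded. The wild-type allele then gives only partial protection, leaving around half the shift, even though a plain null/+ female is fine. Findings on that are mixed across labs, so with such a cross I would check the heterozygotes against uninduced flies myself.

In my cross, though, the degrader travels with the paternal null allele. Male flies have no meiotic crossing over, so a daughter receiving the wild-type homolog receives no degrader. Her Rad21-GFP stays intact, and there is no partial destruction to pull my baseline earlier. The degrader-only stock already covers the separate question of toxicity.

That leaves the routine work. I'll sort the genotypes, match their ages, stain the ovaries together and have the slides coded. For each female, I'll estimate the stage at which C(3)G leaves the chromosome arms. I'll use the sisters as my reference, as planned, and report the difference between the group means.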